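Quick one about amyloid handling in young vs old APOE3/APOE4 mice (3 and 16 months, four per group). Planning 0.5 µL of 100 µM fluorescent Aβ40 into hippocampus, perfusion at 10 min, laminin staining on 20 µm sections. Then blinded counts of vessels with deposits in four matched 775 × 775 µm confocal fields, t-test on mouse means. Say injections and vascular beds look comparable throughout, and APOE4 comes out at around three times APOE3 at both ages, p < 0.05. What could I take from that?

Let's imagine the threefold difference turned out to be misleading, and ask what could have slipped past comparable injections and vascular beds. Those checks deal with APOE4 mice getting more tracer or having more vessels to count. They don't tell us whether every fluorescent spot is tracer, or what state the peptide was in.

We could be counting autofluorescence, or tracer stuck to amyloid already in the walls. Either would have to supply about two-thirds of the APOE4 count, even at 3 months. But young brains have little lipofuscin, and mice with human APOE alone, without an APP transgene, aren't expected to have meaningful vascular amyloid at either age. Seeing the same difference in young animals makes both explanations poor.

What about peptide clumping in the tube? To fake this result, the APOE4 mice would have to receive consistently more aggregated material, in both age groups. Aβ40 aggregates fairly slowly when fresh and cold, and gross clumping would probably show at the injection sites, which look alike. With ordinary handling, we would expect some scatter rather than a threefold genotype bias.

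So we can take the result at face value: ten minutes after injection, APOE4 mice have more hippocampal vessels retaining Aβ40 than APOE3 mice, and the difference is already present at 3 months. Testing mouse means uses the right unit, although four per group leaves the size of the effect approximate. The finding fits altered perivascular handling that doesn't require old age, without telling us whether transport is slower or wall binding is stronger. Similar ratios at both ages also don't show that age has no effect, since both genotypes could rise together and a modest interaction could be missed.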